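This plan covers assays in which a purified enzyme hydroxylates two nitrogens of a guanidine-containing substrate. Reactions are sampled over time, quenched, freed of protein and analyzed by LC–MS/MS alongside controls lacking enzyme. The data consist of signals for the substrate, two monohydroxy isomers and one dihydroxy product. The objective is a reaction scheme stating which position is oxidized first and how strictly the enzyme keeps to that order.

The customary analysis counts every peak absent from the control as an enzymatic product, which overlooks compounds formed when a product decomposes. A dihydroxyguanidine may revert to monohydroxy forms, making an ordered enzyme appear indiscriminate and understating double hydroxylation. How widely this occurs is uncertain, so each system will be checked before any scheme is drawn.

1. Measure all samples after a brief, fixed delay, using an internal standard and calibrated, isomer-specific fragments.
2. Store the same supernatants at room temperature and remeasure after hours, one day and one week. This comparison carries the most weight, because species that accumulate as the dihydroxy product vanishes are forming without enzyme.
3. Obtain k from the negative slope of ln D against storage time, where D is dihydroxy concentration. Divide each isomer's gain by the loss of D to obtain f.
4. Compare fresh isomer concentrations with f·k·∫D dt over incubation and handling. A clear excess suggests another source, although decay may differ before quenching.
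5. Verify the proposed order by testing each isomer as substrate and examining which species appears earliest.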